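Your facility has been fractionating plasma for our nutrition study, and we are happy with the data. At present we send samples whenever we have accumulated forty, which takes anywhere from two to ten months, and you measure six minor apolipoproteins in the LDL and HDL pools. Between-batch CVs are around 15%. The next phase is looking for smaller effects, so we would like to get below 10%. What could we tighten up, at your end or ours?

The best bet is to run a shared reference plasma in every batch and normalize to it. We would fractionate three or four single-use aliquots alongside your samples, with a second pool to check the correction independently. We should also reserve single lots of antibodies and calibrators, and set pool boundaries from each run's cholesterol profile, since small shifts matter for minor proteins.

At your end, the biggest gain is sending all of a participant's visits together, with treatment groups balanced across batches. We can then put them on one plate, so batch effects largely cancel.

Your two to ten month wait also means storage time varies, so match it between groups. If apoF is among your six, it can leave LDL over months even at -80°C and elute near 96 kDa. We would then collect that peak separately and add it to LDL apoF, in the reference too. Standardize fasting, spin EDTA blood cold within an hour, and keep single-use aliquots at -80°C. If samples currently wait at -20°C, fix that first, or ship them monthly on dry ice.

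Before starting, let's compare repeat fractionations of one plasma with repeat assays of one set of pools to see which step is noisier, and check existing results against storage time. If storage matters, we can run smaller batches sooner or test 10% sucrose as a cryoprotectant over several months. Below 10% is realistic for the better-measured proteins, while those near the quantification limit may need duplicate runs.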